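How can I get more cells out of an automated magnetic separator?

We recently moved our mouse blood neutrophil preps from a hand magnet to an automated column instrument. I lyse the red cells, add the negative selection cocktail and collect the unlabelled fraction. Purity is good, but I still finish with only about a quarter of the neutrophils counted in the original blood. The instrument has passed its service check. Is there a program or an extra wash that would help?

The loss may begin before the sample reaches the instrument. Mouse neutrophils often have platelets attached, and these aggregates probably get held back with the unwanted cells, whichever magnet you use. An extra slow wash clears only loose platelets.

Stain starting blood for Ly6G and CD41. If double-positive events are common, try removing platelets in the living donor. With ethics approval, give about 2 µg/g of a depleting anti-GPIbα antibody intravenously, several hours to a day before terminal bleeding. Check with CD41 that platelets have dropped by over 90%. Handle the mice gently, since they bleed easily, and watch any human FcγRIIA transgenics for shock or thrombosis.

Yield may double or triple, although evidence is limited and your cocktail and anticoagulant could matter. Run isotype-treated donors alongside, and divide neutrophils collected by neutrophils in the starting blood. Switch if that fraction rises while purity, viability, CD62L, CD11b and assay performance hold steady. This route is unsuitable if you need the donors' platelets or their native platelet-neutrophil complexes.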